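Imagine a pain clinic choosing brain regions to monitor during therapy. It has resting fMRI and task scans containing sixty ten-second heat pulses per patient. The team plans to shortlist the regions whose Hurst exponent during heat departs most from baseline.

That shortlist depends on the baseline. To estimate an exponent during heat, you join the onset-locked segments and apply detrended fluctuation analysis. Joining generally raises the exponent above the intact run, towards that of segmented rest, so an uncut baseline could rank regions by their response to processing. Instead, cut rest into ten-second pieces, shuffle them, and match the total length. Fit both series over the same small scales, and rank the heat-minus-rest differences region by region. Check the rise locally, because strongly engaged regions may not show it.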